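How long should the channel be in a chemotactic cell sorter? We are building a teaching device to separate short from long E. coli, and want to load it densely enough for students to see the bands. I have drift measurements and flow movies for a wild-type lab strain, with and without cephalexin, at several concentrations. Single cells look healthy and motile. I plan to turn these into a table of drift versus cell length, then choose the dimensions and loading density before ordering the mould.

Travel distance is roughly drift times run time, but your table may not describe length alone. If your strain makes Antigen 43, cephalexin can leave it far more prone to clumping. You could end up designing around aggregates, with an error of unknown size and sign. Healthy single cells are no reassurance, and rescaling to dilute data won't help, since sticking increases with crowding.

Sort out the strain first:

1. Hold each preparation at your heaviest loading for a whole run, then look for clusters or rapid settling. Do this even if you switch to genetic elongation.
2. Keep the strain if both stay dispersed. If Antigen 43 clumps them, remeasure both lengths in Δflu. Clumps that survive deletion may involve another adhesin.
3. Check that untreated Δflu swirls and chemotaxes like its parent, and that treated Δflu swims normally as separate cells.

Then build the table:

4. Try several depths and volume fractions from roughly 0.0005 to 0.1. Count cells where you film, and image a dye to confirm the gradient.
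5. Fourier transform the flow to get E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), for field area A. Its peak q* in dense samples gives the vortex size π/q*. Subtracting the dilute E(q*) gives the collective amplitude.
6. Remeasure swimming speed v₀ at each loading. If you use differential dynamic microscopy, take the low-q plateau for long cells or they will seem too slow.
7. Calculate drift/(motile fraction × v₀²), divide by that length's dilute value, and graph it against amplitude. Overlapping curves suggest that flow explains the different responses to crowding.

Size the channel from the actual, unnormalized drifts of the dispersed cells. I would start near a volume fraction of 0.01, because much heavier loading can cut the chemotactic coefficient by up to two orders of magnitude. Longer cells may swirl less and lose less chemotaxis in deeper channels. Evidence for that is slim, and mixed lengths share one flow, so test a mixture before buying the mould.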